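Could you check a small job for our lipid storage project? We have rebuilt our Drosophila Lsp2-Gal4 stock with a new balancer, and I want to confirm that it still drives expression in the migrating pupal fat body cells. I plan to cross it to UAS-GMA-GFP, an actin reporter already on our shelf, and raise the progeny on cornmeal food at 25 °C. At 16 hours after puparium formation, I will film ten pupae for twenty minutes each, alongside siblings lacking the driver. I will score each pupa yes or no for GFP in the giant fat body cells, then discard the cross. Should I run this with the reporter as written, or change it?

The useful test of this plan is whether the reporter could give a wrong yes or no about the driver. GMA-GFP is the actin-binding region of moesin fused to GFP, and it works well when cells express enough of it, tolerate it and lie within optical reach. Pupal fat body cells are very large, Lsp2-Gal4 is strongly active in them from the third larval instar, and 25 °C is an ordinary temperature for Gal4. By 16 hours, head eversion is over and the dissociated cells can be seen beneath the surface.

An actin-binding reporter can alter the cytoskeleton when strongly expressed, which would deserve attention if you were measuring speed or protrusion dynamics. GMA is generally well tolerated, however, and a slightly slower cell would still score as green. Lipid droplets push the cytoplasm into thin layers, but a cortical label outlining a giant cell is easy to recognise. The cross is discarded afterwards, so nothing carries into the lipid storage experiments.

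Some of the GFP seen at 16 hours will probably have been made in the larva. That would undermine a claim about ongoing Lsp2 transcription, but you need to know whether the rebuilt stock still labels these cells at this stage, and persistent protein is part of how it normally does so. Swapping to another stable GFP would not change that.

Autofluorescence from fat body and pupal case, or leaky expression from the UAS insertion, could produce a false positive. Your siblings without the driver expose both under the same conditions. Ten pupae are ample for an effect expected in essentially every driver carrier, and twenty minutes is more than the score requires, with bleaching irrelevant once the first frames are recorded.

Run it as written with UAS-GMA-GFP. I am confident that clear fluorescence in the giant cells, absent from the siblings lacking the driver, will confirm that the rebuilt stock works.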